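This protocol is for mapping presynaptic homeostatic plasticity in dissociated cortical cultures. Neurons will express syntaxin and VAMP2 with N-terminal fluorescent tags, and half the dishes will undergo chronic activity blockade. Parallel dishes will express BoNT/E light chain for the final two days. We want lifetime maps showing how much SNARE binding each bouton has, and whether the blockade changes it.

1. Set zero with donor-only boutons. BoNT/E-treated boutons cannot serve, because they remain hotspots, roughly 12–16% bound, even as shaft FRET disappears. Subtracting them would remove nearly half the normal bouton signal.
2. Keep acceptor expression near endogenous and matched across dishes, since it affects the bound fraction.
3. Label the signal left in BoNT/E dishes "toxin-resistant FRET". It outlasts release, so it does not show release readiness, and it does not prove binary complexes.
4. Compare blocked and control maps against the donor-only baseline, so that both retain their full signal.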